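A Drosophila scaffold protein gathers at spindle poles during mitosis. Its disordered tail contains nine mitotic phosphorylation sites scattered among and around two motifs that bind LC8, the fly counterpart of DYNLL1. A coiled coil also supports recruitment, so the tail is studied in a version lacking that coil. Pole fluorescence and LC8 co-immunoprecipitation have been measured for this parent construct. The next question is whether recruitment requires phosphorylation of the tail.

The usual first attempt is to change every site to alanine, perhaps sparing the three-residue anchors. However, LC8 grips about eight residues, mostly extending upstream. Replacing a serine five residues before an anchor can weaken binding and compound a defect at the second motif. Without the coiled coil, even partial weakening may prevent recruitment and mimic a need for phosphate.

1. Mark each whole footprint. Lacking a structure, include the anchor, at least five residues before its start, a small downstream margin and any borderline positions.
2. Build the main alanine mutant using only sites outside these footprints.
3. Substitute the protected sites in separate constructs, singly and combined.
4. Compare binding and pole fluorescence with the parent and an anchor-disabled control, all lacking the coil.
5. Compare binding before and after kinase activation. These boundaries are estimates for the fly protein, so also test unphosphorylated wild-type and mutant fragments for direct weakening.

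Normal recruitment of the main mutant clears only the sites removed. If recruitment and binding fall together, a requirement for phosphorylation remains unproven.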